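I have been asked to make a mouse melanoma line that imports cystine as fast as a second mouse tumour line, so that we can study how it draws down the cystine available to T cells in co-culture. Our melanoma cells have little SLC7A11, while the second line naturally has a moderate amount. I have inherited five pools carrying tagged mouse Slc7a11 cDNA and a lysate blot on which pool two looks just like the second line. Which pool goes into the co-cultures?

Pool two will probably import too little. Added SLC7A11 tends to deliver less uptake than the same amount of native protein, even at modest expression. It needs SLC3A2 to reach the surface and probably has to compete with other transporters for that partner. My blot also counts whatever stays inside.

The T cells will only feel what is transported, so I'll choose on that. I'll give unstressed parental cells, all five pools and the second line [14C]cystine side by side, stop within the linear range, and include erastin wells to check specificity. For each, I'll subtract background, divide by cell number, and divide again by the parental value. The pool closest to the second line goes forward. I expect it to have the heavier band of the two, so I mustn't discard the bright pools. If all five fall short, I'll make stronger ones.

The evidence comes from only a few lines with C-terminal tags, and I can't assume any particular gap in mouse cells. Plotting uptake per microgram of total protein against normalised band intensity will show mine.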